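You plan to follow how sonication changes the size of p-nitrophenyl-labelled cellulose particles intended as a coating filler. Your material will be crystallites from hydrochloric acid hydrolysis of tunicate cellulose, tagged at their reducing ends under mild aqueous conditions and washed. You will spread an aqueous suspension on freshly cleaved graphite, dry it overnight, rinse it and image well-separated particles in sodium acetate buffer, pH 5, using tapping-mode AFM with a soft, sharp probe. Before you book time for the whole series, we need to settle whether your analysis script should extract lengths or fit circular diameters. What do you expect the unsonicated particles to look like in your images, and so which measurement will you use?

The starting material matters most here. Tunicate cellulose forms unusually thick, highly crystalline microfibrils, and hydrochloric acid cuts them at susceptible regions while leaving long crystalline stretches intact. That should give stiff rods, commonly around a micrometre to a few micrometres long and roughly ten to twenty nanometres thick.

Could the label change that shape? Reducing ends are a tiny fraction of the material and sit at the crystallite tips. Mild aqueous tagging should neither dissolve the crystal nor rearrange its chains, so I see no route to spheres. Washing should also remove most free reagent that might otherwise dry into round specks.

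Aggregation is a more credible complication. Hydrochloric acid leaves the surfaces almost uncharged, so rods can stick together, particularly during overnight drying. However, they should form elongated bundles or loose tangles, and you are selecting well-separated particles. Some apparent individuals may still be bundles, which means that early sonication could reduce thickness as well as length.

The imaging conditions should preserve what you deposit. Acetate at pH 5 will not dissolve or appreciably swell crystalline cellulose, and drying should help the rods adhere to graphite through the rinse. A soft probe is unlikely to cut them. Tip broadening will exaggerate their widths, but adding ten or twenty nanometres cannot make a micrometre rod look circular. Graphite steps can mimic fibres, although they separate terraces of different heights, whereas a rod stands above the surface on both sides.

I expect long, slender, mostly straight whiskers, with occasional kinks and side-by-side bundles, so have the script extract lengths along each particle's centreline. Before booking the series, image one unsonicated sample over a field of about ten micrometres to confirm that whole rods fit, and use their heights to flag obvious bundles. I am very confident about the rod shape and the choice of measurement, but less sure of the exact length distribution.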